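A tag can cost a protein activity simply by being there. In yeast that depend on one weakened kinase, adding a tag for triggered destruction kills the cells even with the trigger absent. It probably takes away activity they cannot spare. Any attachment assumed to be passive until use may impose such a cost.

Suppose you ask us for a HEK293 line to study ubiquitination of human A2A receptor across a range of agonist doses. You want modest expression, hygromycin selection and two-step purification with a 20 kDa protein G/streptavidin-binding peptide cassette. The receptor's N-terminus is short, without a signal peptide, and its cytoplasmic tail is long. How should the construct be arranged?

The receptor corresponds to the kinase, and modest expression leaves it little reserve. A cassette on the G protein side could weaken its response, so you would link ubiquitination to misleadingly high doses. The yeast can be rescued by a downstream bypass mutation, but bypassing your pathway would defeat the experiment.

Placement solves this for A2A. The long tail tolerates the cassette poorly: antagonist affinity is intact, but about 20 times more agonist is needed for cAMP, probably because Gs couples less well. The short N-terminus accepts it with wild-type signalling. Order two protein G domains, a TEV site and the binding peptide ahead of the receptor, adding no signal peptide. We will look for unchanged EC50 and maximum in about three clones against expression-matched untagged cells.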